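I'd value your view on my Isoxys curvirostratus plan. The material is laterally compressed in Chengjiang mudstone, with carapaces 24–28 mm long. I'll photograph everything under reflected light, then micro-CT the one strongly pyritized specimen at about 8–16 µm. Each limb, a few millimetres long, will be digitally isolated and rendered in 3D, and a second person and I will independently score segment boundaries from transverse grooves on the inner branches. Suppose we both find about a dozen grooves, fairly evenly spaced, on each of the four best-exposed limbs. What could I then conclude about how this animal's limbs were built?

I first wonder whether anything besides anatomy could put those grooves there. Splitting and drying mudstone can crack it, and pyrite can replace tissue patchily. Two scorers would agree on such features just as readily as on joints. But cracks tend to follow the slab, continuing into matrix or neighbouring structures, while mineral gaps tend to be irregular. To explain this result, they would have to recur about a dozen times, at similar spacing and across the limb axis, on four separate limbs. I think that unlikely, although an individual groove could be spurious.

Next I consider what the handling and imaging add. Reflected light and X-rays will not sculpt the pyrite. Dense grains can produce streaks, and thresholding during digital isolation can turn a thin patch into a notch. However, a dozen divisions along a few millimetres puts them roughly 200–300 µm apart, or more than ten voxels even at the coarser setting. That spacing is comfortably resolved, and scan artefacts have no reason to follow each limb's own axis. The unsegmented slices and photographs provide an easy check.

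Finally, I ask whether these could be surface rings rather than joints. A groove does not directly demonstrate movement, but repeated transverse boundaries at this scale are the normal evidence for podomeres in fossil arthropods. Matching steps in the outline or repeated inner spines would strengthen that reading.

I would conclude that these limbs had many-segmented inner branches, with roughly a dozen podomeres of similar length, well above the seven or so typical of trilobites and many other Cambrian euarthropods. I would give the count as approximate, since bases and tips may be hidden, and apply it to the limb positions observed in this one individual.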